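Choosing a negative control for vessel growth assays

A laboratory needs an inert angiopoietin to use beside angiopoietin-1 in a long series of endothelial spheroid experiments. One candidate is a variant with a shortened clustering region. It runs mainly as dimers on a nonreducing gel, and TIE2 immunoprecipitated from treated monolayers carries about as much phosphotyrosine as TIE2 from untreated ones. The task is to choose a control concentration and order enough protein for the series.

The variant must first be shown to be inert. Poorly clustered angiopoietins may activate a small share of TIE2 at intercellular junctions, which extraction dilutes into the whole receptor population. Such a control could itself enlarge lumens and shrink every difference measured against it.

Treat confluent coverslip cultures for one hour with vehicle, angiopoietin-1, angiopoietin-2 (which recruits TIE2 with little activation), or the variant at doses spanning its intended use. Fix them, stain for total TIE2, phospho-Tyr992 TIE2 and nuclei, and image at constant, unsaturated settings. With the phospho channel hidden, trace several hundred randomly chosen contacts per condition. Subtract background and divide phosphorylated by total signal in each trace, so that receptor accumulation is not mistaken for activation.

A ratio consistently above vehicle across three or more independent experiments disqualifies the variant, whatever the blot shows. Order it only if imaging is also negative and the controls work. Because this readout rests on a few ligands in TIE2-overexpressing umbilical vein cells, also compare the chosen dose with vehicle in pilot spheroids.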